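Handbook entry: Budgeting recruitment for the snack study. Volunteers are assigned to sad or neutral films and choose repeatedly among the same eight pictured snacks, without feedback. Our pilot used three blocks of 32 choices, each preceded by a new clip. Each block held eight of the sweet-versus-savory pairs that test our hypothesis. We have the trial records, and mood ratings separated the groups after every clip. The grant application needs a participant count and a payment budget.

1. Before costing anything, move all 24 sweet-versus-savory trials into block one, keeping only necessary fillers there. New clips can keep shifting ratings while their influence on choices shrinks, so an even spread may lose a third to half of the effect. Expect the postponed pairs to understate mood effects.

2. Price the old schedule with R = Σ w_b × λ^(b−1), where w_b is block b's share of critical trials and λ is the fraction of the effect retained per block. Recruitment scales roughly as 1/R². With equal thirds, λ = 0.7 nearly doubles the bill, and λ = 0.45 roughly triples it.

3. Plot the pilot's group difference in choices by block and by position within blocks. Those λ values rest on limited evidence, and ratings cannot check them. A clearly stable difference would justify the even spread.

4. Calculate the participant count for the first-block contrast, and preregister that test as primary. Using the pooled pilot effect could mean paying for dilution that reordering avoids for free.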